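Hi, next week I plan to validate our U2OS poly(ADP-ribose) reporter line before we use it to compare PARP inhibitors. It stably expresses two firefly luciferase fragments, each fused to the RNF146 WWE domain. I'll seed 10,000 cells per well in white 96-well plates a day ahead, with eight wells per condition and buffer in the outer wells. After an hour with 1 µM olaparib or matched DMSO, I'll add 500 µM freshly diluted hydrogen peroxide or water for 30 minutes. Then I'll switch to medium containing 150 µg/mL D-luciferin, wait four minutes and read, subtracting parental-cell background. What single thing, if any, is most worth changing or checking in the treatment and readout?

Let's follow what has to happen for a well to glow. Peroxide damages DNA, PARP makes poly(ADP-ribose), and the WWE domains bring the luciferase fragments together. The reconstituted enzyme then needs luciferin, oxygen and the cell's own ATP. We want differences in light to reflect polymer, so those other inputs must be comparable.

We have matched DMSO, protection against edge evaporation and ample replicate wells. Ninety minutes is too short for proliferation to separate the groups appreciably. Luciferin uptake may still be changing at four minutes, but a consistent delay largely handles that. The medium change removes olaparib, although four minutes leaves limited time for inhibition to reverse.

ATP is harder to dismiss. Strong PARP activation consumes NAD⁺ and drives ATP down, and peroxide can also inhibit glycolysis directly. At 500 µM for 30 minutes, a substantial fall is plausible, though its size in our cells and medium is a guess. Olaparib prevents the PARP-dependent part of that loss. We could therefore have abundant polymer but little ATP with peroxide alone, and little polymer but more ATP with olaparib. That would compress or even reverse the expected difference. Parental cells cannot reveal this because they have no luciferase, and even a response in the expected direction could hide enough distortion to shift our later inhibitor curves.

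We can separate these effects using intact firefly luciferase, which shares the reporter's substrate requirements but does not need polymer. Renilla would miss the problem because it does not use ATP.

The main risk, then, is that treatment changes light output independently of polymer. We should run U2OS cells expressing full-length firefly luciferase, transiently if necessary, through the same four conditions and readout. If their signal shifts appreciably, we should reduce the peroxide exposure until it holds steady before comparing inhibitors.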